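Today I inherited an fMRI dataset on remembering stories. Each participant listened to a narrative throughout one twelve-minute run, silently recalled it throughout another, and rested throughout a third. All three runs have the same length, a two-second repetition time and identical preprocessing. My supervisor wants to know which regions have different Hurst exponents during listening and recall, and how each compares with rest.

Most people would first run detrended fluctuation analysis on each whole run, and I will too. I would hesitate if I had to assemble each phase from brief pieces, because joining them tends to raise H and makes intact runs an unfair baseline. Here each phase fills its own continuous run, so nothing gets joined and rest needs no cutting. I will fit log fluctuation against log window size over a shared straight range, then compare the slopes for listening, recall and intact rest within each region.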